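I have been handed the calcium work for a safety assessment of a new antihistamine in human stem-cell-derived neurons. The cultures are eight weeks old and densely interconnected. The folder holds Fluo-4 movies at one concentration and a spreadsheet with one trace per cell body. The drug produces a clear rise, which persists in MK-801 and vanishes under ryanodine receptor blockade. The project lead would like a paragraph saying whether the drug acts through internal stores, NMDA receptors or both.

What matters most is that every trace is somatic. Somata are rich in stores, whereas NMDA receptors concentrate on dendrites, so I could get these results despite substantial influx. I need to look beyond the cell bodies and measure entry directly.

1. I will run vehicle and several drug concentrations, each with no blocker, MK-801, store blockade and both. Somata may reveal MK-801 sensitivity only at higher concentrations. I will start with 0.5 µM MK-801 and verify that it blocks a glutamate response. For stores I will try 200 µM ryanodine with 2.5 µM bastadin 12, since ryanodine alone sometimes fails.

2. I will choose fields and focal planes containing neurites. Using fixed rules on baseline images, I will mask somata, neurites and all cellular area. Neurites need their own mask because bright somata dominate averages. Each mask must register an NMDA response.

3. After subtracting background, I will calculate (F − F₀)/F₀ from each mask's own baseline, at about one and five minutes. Block may be clearer on the plateau.

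4. In sister wells, I will add ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Whole-well fluorescence drifts and is too insensitive to replace this.

5. I will calculate fractional block as 1 − (drug with blocker − blocker alone)/(drug − vehicle). Those controls matter because MK-801 can roughly halve resting uptake and store blockers can raise it. Uptake and fluorescence are different quantities, so I won't merge them into source percentages.

If MK-801 blocks evoked uptake, NMDA receptors are involved, perhaps indirectly. If that uptake survives store blockade, it probably doesn't require release. The evidence for this pattern is narrow and the dendritic location is inferred, so my neurite data will test it in these human cells. Today I can write only that the somatic rise depends on stores and that receptor involvement elsewhere is unresolved.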